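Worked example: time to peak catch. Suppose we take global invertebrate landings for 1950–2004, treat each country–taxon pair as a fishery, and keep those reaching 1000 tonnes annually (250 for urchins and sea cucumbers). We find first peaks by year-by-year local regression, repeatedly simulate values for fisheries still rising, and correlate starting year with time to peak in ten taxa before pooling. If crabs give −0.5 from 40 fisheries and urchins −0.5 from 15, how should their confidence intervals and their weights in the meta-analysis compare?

Correlations are usually pooled after Fisher's transformation, z = atanh(r), which has a variance of approximately 1/(n − 3). Each taxon is weighted by the inverse of that variance, so precision depends on the number of fisheries.

Could the catch thresholds matter? They might exclude recent, slow-growing fisheries and make a correlation more negative, which bears on interpreting the trend. Here, however, both correlations and sample sizes are given after selection, so the thresholds do not alter the comparison.

Both taxa have z = −0.55. The standard error is 1/√37 = 0.16 for crabs and 1/√12 = 0.29 for urchins. Transformed back, the approximate 95% intervals are −0.70 to −0.22 and −0.81 to +0.02, respectively, before adding uncertainty from the simulated peaks.

The urchin interval is therefore about 1.7 times as wide and just includes zero. Crabs receive about three times the weight, 37 against 12, in a fixed-effect analysis. Under random effects, any between-taxon variance brings the weights closer, with crabs still counting more.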